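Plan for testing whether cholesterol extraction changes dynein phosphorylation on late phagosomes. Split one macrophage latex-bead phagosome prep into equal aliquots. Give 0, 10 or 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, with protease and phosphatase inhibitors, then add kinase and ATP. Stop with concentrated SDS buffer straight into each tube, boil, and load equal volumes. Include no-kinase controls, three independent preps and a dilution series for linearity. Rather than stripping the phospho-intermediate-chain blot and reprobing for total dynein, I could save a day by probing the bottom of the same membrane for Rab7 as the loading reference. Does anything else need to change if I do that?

Each aliquot starts with the same amount of dynein and Rab7 because it comes from one phagosome suspension. Cyclodextrin then pulls cholesterol out of the membrane, and some protein may leave with it. Dynein could detach, and Rab7, which is held by lipid anchors and whose membrane association is sensitive to cholesterol in some labs' results but not in others, could redistribute too. If the phagosomes were pelleted or washed at this point, Rab7 recovery might vary with dose, and dividing by it could create or hide a change in phosphorylation. Here, however, nothing is removed. Kinase, ATP and SDS all go into the same tube, so both proteins reach the sample whether or not they are still on a phagosome.

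Dynein could also be degraded or dephosphorylated along the way. Selective degradation is something a total dynein blot could reveal and Rab7 could not, but a short, cool treatment with protease inhibitors gives little reason to expect it, and cyclodextrin has no proteolytic activity. Phosphatase inhibitors protect the modification, while the no-kinase controls show how much was there without added enzyme. Boiling in SDS then recovers protein from the membranes and bead surfaces alike. Differences in dynein content between preps do not matter as long as each treated sample is compared with the untreated aliquot of its own prep.

At the gel, the remaining variation is mainly in pipetting and transfer. The intermediate chain runs near 74 kDa and Rab7 near 23 kDa, so the membrane can be cut well clear of both. They may transfer with different efficiencies, but a difference shared across lanes cancels in the comparison, and the dilution series will show whether both signals are in the linear range. Stripping would bring its own uneven protein loss, so it is not clearly the more accurate option. The ratio of dynein to Rab7 is therefore set when the prep is split and should hold through to the blot.

Probe the bottom of the membrane for Rab7 and save the day. Nothing else needs to change.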